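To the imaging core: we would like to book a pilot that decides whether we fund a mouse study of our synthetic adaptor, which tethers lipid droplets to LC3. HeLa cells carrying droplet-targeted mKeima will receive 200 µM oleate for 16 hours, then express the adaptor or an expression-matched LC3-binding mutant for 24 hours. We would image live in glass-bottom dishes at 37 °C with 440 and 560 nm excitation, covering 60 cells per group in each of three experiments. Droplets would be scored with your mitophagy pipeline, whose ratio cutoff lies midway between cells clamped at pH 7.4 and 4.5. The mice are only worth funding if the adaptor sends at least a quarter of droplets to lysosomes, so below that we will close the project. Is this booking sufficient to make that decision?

Because a low score closes the project, we need to know whether a quarter of droplets could reach lysosomes without the pipeline counting them. Sampling is unlikely to be the obstacle, since 180 cells per group across three experiments should resolve anything but a borderline result. The expression-matched mutant controls for oleate loading, overexpression and background turnover. Live imaging preserves the pH gradient that Keima needs, and Keima's resistance to proteases means the signal should survive delivery.

That leaves the step from ratio to location. The clamps show how Keima looks at pH 7.4 and 4.5, but not how a droplet inside a lysosome looks. A midpoint cutoff works when delivered objects become strongly acidic and are well separated from undelivered ones. Oleate-loaded droplets can be large and clustered, so a compartment enclosing them might acidify incompletely, or its signal might mix with that of neutral neighbors. Either could leave a delivered droplet below the cutoff. The mutant cannot correct for this, because it tells us about background and nothing about missed events.

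Could we simply lower the cutoff? We would have no independent basis for the new value, and error can run the other way too. Keima can outlast the lipid it arrived with, so a red punctum need not still be a droplet. We don't know that either bias will be large, and both might be tolerable if we only wanted to compare adaptor with mutant. Here, though, we are judging an absolute fraction against 25%, where a modest scoring error could reverse the decision. We need a measure of location that does not depend on acidity, and the same dishes can provide it.

I am fairly confident that the booking is insufficient as written. We should keep it and add a session in which those dishes are fixed, gently permeabilized and stained for LAMP1 and neutral lipid, then count enclosed droplets in confocal stacks. We fund the mice if both measures reach a quarter and clearly exceed the mutant, close the project if both fall clearly short, and treat disagreement as a scoring problem to resolve before deciding.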